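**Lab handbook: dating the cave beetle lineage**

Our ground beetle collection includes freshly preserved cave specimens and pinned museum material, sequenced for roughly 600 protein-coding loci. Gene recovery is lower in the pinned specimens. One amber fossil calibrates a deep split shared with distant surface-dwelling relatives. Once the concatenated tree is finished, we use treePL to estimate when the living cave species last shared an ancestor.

1. Build both nucleotide and codon-aware alignments, because realigning distant relatives can change relative depths, and hence dates, while relationships stay put.
2. Apply three genes-per-specimen cutoffs to each, since incomplete specimens also affect depths. Protect the beetles defining the crown and calibrated nodes.
3. Redo branch lengths, smoothing cross-validation and bootstrap dating on all six matrices. Use an identical amber calibration to isolate processing effects.
4. Publish all estimates and call their spread a sensitivity range. It may dwarf any single bootstrap interval, whose replicates all carry the same processing decisions.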